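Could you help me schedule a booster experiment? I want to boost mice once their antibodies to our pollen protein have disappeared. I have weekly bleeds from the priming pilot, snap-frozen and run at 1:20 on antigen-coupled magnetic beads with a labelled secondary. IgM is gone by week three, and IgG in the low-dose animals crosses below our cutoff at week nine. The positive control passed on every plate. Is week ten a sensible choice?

Confirm that disappearance before booking anything. Active complement can cut bead signals two- to tenfold, erasing weak responses while controls still pass. Dilution may rescue abundant IgG but can miss scarce IgM. Heat undiluted aliquots at 56°C for 30 minutes, then test at 1:20. Recalculate each isotype's cutoff as the mean plus three standard deviations of about 25 identically heated negatives. Findings differ between labs, so run unheated aliquots alongside. If heating separates weak sera from negatives better, repeat the whole pilot series that way and schedule from those curves.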